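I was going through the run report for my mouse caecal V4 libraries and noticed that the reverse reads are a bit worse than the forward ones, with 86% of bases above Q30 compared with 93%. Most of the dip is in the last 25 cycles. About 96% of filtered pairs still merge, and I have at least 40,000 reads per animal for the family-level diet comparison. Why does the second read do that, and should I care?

That's normal for Illumina paired-end sequencing, and you don't need to worry. Having 86% of reverse bases above Q30 is good, 96% merging is excellent, and 40,000 reads per animal is ample for comparing families.

Quality falls along any read because a few molecules in each cluster slip behind or run ahead at every cycle, gradually blurring the signal. The second read also starts at a disadvantage, because its template has to be resynthesised on the flow cell after the clusters have been through hundreds of rounds of chemistry and imaging. Its signal is therefore weaker and noisier, which shows most in the final cycles.

For V4 this hardly matters. The region is only about 253 bases long, so with the usual 2x250 run, the weak end of the reverse read overlaps the strong beginning of the forward read.

I'd keep your current settings. Since your 96% refers to pairs that survived filtering, the only reason to revisit them would be a large loss at the filter itself, say more than 20 to 30%. In that case, trimming those last 25 cycles should recover reads and still leave plenty of overlap at 2x250.

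Otherwise, go ahead with the diet comparison. If the mice were housed together, account for cage in the analysis, because cage mates share gut bacteria and aren't independent replicates.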